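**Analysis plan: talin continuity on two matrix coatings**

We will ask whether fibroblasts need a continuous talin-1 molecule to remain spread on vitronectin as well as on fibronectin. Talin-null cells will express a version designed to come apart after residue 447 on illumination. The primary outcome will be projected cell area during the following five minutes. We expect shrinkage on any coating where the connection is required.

**Construct.** We will join the fragments through AsLOV2(V416L)-Zdk2, with mCherry–AsLOV2 following the head and Zdk2–YPet preceding the rod. This pair collapses many fibroblasts within tens of seconds. PhoCl inserts here fail to do so after minutes of strong 405 nm light, and could make talin continuity appear unnecessary on both coatings.

**Eligibility.** The chains must jointly restore spreading in darkness, with neither sufficient alone.

**Acquisition.** Repeated 458 nm pulses will begin at roughly 3.2 mW/cm² with four scan iterations. Imaging will use 514 and 561 nm, excluding 488 nm because it encourages unbinding. Light-insensitive AsLOV2 controls (C450A/L514K/G528A/L531E/N538E) will receive matching illumination, which we will reduce if they respond.

**Analysis.** We will divide each cell's area by its baseline and compare it with control and unlit cells on the same coating. Color separation will count as release, and persistent overlap as unresolved. For weak responses with overlap, we will first try shorter pulse intervals that controls tolerate.

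**Decision.** We will report the connection as dispensable on a coating only where cells stay spread after confirmed release and applied mechanical stress.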